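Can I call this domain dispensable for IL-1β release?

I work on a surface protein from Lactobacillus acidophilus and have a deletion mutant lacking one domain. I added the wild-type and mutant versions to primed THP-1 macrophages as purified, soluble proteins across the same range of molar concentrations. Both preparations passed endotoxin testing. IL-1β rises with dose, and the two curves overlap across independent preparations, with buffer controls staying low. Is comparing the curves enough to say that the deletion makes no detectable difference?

Yes, an ordinary dose-response comparison suits this experiment.

Equal input can mislead when macrophages receive whole bacteria. A deletion may increase ingestion, particularly after serum opsonization, so that extra bacteria conceal weaker stimulation by each one. There you would measure uptake and IL-1β with and without opsonization. You would also need a verified uptake block in both strains, or matched intracellular loads, before crediting uptake, since release can be independent of ingestion and opsonization can itself reduce it.

You added purified, soluble proteins at known molarities. There is no bacterial load to differ between your wells, so carry on as planned.

1. Confirm that you calculated each molarity from that version's own molecular mass, because the deletion makes the protein lighter.
2. Check that the ELISA readings lie within the standard curve. Dilute and reread any that exceed it, since a saturated assay makes different samples look alike.
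3. Average technical wells within each run. Treat the independent experiments as your replicates, keeping wild type and mutant paired by run.
4. Plot IL-1β against log concentration, and show the primed, buffer-only control alongside.
5. If the data define both plateaus, fit a four-parameter logistic curve to each version and compare maximum release and half-maximal concentration. Otherwise, compare responses over the tested doses without extrapolating. Pay most attention to the rising portion, where a potency shift would show.
6. Give confidence intervals for the potency ratio or response differences. These tell readers how large an effect your data could have missed, which a nonsignificant test does not.

If those intervals exclude differences large enough to matter, write that removing the domain had no detectable effect on IL-1β release induced by the purified protein in primed THP-1 cells over the tested range. That claim needs no further uptake experiments.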